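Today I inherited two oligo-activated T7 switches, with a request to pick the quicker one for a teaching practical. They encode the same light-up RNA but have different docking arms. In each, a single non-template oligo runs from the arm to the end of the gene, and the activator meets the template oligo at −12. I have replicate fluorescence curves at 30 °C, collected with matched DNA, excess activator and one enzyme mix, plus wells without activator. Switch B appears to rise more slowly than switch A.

The speed of a T7 promoter nicked at −12 depends on which strand carries the break. A template nick behaves much like intact DNA, while a non-template nick can take around twice as long to drive a response. If these switches were split on opposite strands, I could wrongly blame an arm for that difference.

Here, though, each has a one-piece non-template strand, and both activators leave a template nick at the same position. They already share the fast arrangement. Strand choice cannot explain a gap between them, so I can compare the curves directly.

I will subtract each switch's activator-free trace, fit the early linear rise in every replicate and note the onset delay. I will leave the plateau out of the fit, since saturation hides rate differences. I will also look at the activator-free wells themselves, because the students need a clear off state. If A leads by more than the replicate scatter and stays dark without activator, I will recommend A as it stands, with no redesign or correction factor.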